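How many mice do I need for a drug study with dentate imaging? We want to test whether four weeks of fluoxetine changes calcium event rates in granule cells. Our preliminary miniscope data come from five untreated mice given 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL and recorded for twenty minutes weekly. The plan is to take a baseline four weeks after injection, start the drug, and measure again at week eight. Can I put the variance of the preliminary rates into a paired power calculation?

The usual approach is to estimate the variance and power a before-and-after comparison, but that assumes the indicator leaves activity unchanged. At your dose, GCaMP6s can make granule cells hyperexcitable and cause generalized seizures, typically at weeks 6–8. That could distort your variance and imitate or hide a drug effect, and adding mice will not fix it.

Switch to GCaMP6f, accepting fewer small events. Pilot dilutions with the lens implanted through week eight, and select the lowest dose that images adequately. Support for its safety is limited, so record EEG, EMG and video for 24–48 hours weekly in pilot animals and GFP controls. Flag 19–23 Hz power exceeding the mean by 2–3 standard deviations, using 5-second windows in 2-second steps, and inspect each flag.

Also examine your existing movies for huge population events with long plateaus, although short recordings cannot exclude seizures. Report affected mice and analyze them separately. Then take the variance from the new pilot, and power a comparison of fluoxetine against vehicle at the same time after injection.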